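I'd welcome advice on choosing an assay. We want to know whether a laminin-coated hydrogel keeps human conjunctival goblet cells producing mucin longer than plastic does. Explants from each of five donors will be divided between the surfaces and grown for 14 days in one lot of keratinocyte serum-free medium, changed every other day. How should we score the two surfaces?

People will warn you about differences between donors, but splitting each donor's tissue across both surfaces deals with that.

My concern is that the product sits in one compartment and drains into another. What you find in either depends on transfer as much as on manufacture. In drug studies, an active metabolite can drop inside cells, possibly because it is shipped out, and be overlooked by anyone hunting for increases.

Your goblet cells bring mucin with them. A surface that slows its release could win on staining, and one that hastens release could win on secretion, without either sustaining synthesis.

On plastic in your medium, outgrowths can go on staining and releasing mucin when MUC5AC transcripts are undetectable and intact protein is almost absent. Leftover stores may be responsible. Whether your gel does better needs checking, so freeze RNA and protein from each donor's dispase-isolated epithelium on day 0. Harvest both surfaces on days 7 and 14, excluding the explants. Run MUC5AC RT-qPCR, and blot reduced lysates from a 3–8% Tris-acetate gel, quantifying the smear around 500 kDa and above, since smaller bands can persist. Assay lysate and supernatant with UEA-1 lectin, using equal collection intervals and dividing by cell protein. Credit the gel only if it preserves transcript and smear along with storage and secretion.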